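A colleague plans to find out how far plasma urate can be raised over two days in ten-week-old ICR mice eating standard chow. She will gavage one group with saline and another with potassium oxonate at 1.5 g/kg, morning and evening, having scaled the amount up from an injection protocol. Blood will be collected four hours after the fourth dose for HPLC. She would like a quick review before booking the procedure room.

The treatment needs changing before she books. In chow-fed ICR mice, that regimen produces no detectable increase at her sampling time, so she could finish with two groups that look alike. The inhibitor probably leaves some uricase working, but this is not established, and urate could instead peak and subside before the bleed.

Adding inosine is one way to get an increase within her two days. The revised procedure would run as follows.

1. Randomize mice to saline, oxonate alone, inosine alone, or both compounds. Oxonate alone is the background control, and inosine alone reveals that compound's own effects.
2. Make fresh saline suspensions containing 300 mg/mL of each assigned compound.
3. Gavage 5 mL/kg twice daily for two days, which delivers 1.5 g/kg of each per dose. Keep feeding the same across groups.
4. Collect blood four hours after the last gavage. Dilute the plasma immediately in ice-cold 5% perchloric acid and measure within 24 hours. This handling works, though it has not been shown to beat alternatives.

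She should expect roughly 120 µM with the combination. That is low-normal for a person and far short of human hyperuricemia, and tissue urate does not go up with it.

Oral oxonate does not perform alike in every lab, so her own comparison with saline matters. In male Kunming mice fasted before sampling, 250 mg/kg daily for seven days does raise serum urate, with kidney injury. The reason for the contrast is unsettled.

If she would rather avoid inosine, she should first give saline or oxonate for two days, with matched feeding and sample handling, and sample about one, two, four and eight hours after the last dose. That reveals whether and when urate rises, without explaining why. An adequate rise lets her keep oxonate alone, and a brief one means working within that window or changing the regimen. With little or no rise, she should pilot the combination.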